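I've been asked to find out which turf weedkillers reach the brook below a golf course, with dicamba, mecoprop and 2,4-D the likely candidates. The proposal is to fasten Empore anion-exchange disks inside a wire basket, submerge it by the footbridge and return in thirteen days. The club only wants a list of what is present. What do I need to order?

A wire basket leaves the disks bare for thirteen days, and they can start turning fragile after a week or so in river water. That's only informal laboratory experience, and it may not carry over to this brook. Still, a 0.2 µm polyethersulphone membrane is cheap and won't noticeably hold up the arrival of these herbicides at the disk. Going without would mean checking durability in brook water and trying a one-to-four-day screen, itself not established in the field. I'll order membranes, cover every disk and keep the collection date.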